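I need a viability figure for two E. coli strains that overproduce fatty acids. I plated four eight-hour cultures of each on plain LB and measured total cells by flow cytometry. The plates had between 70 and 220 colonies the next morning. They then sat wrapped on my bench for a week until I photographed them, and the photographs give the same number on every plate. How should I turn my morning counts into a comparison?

You can use the morning counts as they stand.

Overnight counts mislead when cells stressed by their product resume growth late, so that colonies keep emerging for days and at different rates in different strains. Your photographs settle that question. A further week added nothing to any plate, so both strains had already reached their final counts.

For each culture, divide the colony number by the volume plated in milliliters and by the dilution written as a fraction. That gives CFU/mL. Divide this by the same culture's total cells/mL to obtain its culturable fraction.

Plot the four values for each strain with their mean, and report the difference between strains with a confidence interval. Treat each culture as one replicate, averaging any duplicate plates first. In the legend, give the medium and culture age, and mention that counts were unchanged after a week. Label the axis "culturable fraction," since a cell that forms no colony has not necessarily lysed. These samples need no more incubation or plating.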